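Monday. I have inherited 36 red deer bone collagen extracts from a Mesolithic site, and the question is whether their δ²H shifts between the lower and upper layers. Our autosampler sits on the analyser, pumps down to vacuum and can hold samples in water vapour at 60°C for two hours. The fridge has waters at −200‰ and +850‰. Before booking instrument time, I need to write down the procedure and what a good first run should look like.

What matters most is how much hydrogen I expect to exchange. I remember 17–25% for collagen, but those figures come mostly from offline work, where samples may pick up moisture again before analysis. Halving them for our gentle conditions would still overshoot. For an online, evacuated system like ours, I should start from about 6%, or roughly 5–10%.

My waters are 1050‰ apart, so I expect pairs to differ by about 60–65‰. If I were waiting for 200‰, I would mistake a good run for a failure.

Here is my procedure:

1. I will weigh two 0.3–0.4 mg aliquots per deer into silver capsules, adding open keratin standards, caffeine and sealed reference waters to each run.
2. I will flush the carousel at 200 mL/min for at least 20 minutes, evacuate, and give each batch one water for two hours at 60°C.
3. I will remove the remaining vapour and analyse over chromium at 1100°C without admitting air.
4. I will calculate f = (δheavy aliquot − δlight aliquot) / (1050α), reporting a fractionation factor α of 1. Using 1.08 would move f by only about half a percentage point.
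5. I will find δexchangeable = α(δwater + 1000) − 1000, then δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f).

Each deer needs its own f. Collagen at 0‰ exchanging 6% with my light water would read −12‰, and a borrowed 20% would turn that into +35‰.

The standards decide whether a run passes, and about 2.5‰ precision is achievable. I will leave the instrument alone at 5–6%, inspect vapour delivery near zero, and look for dampness or contamination well above 11%.

Other labs' findings are mixed and the moisture explanation is unproven, so I will test my expectation on a few pairs before committing the rest.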